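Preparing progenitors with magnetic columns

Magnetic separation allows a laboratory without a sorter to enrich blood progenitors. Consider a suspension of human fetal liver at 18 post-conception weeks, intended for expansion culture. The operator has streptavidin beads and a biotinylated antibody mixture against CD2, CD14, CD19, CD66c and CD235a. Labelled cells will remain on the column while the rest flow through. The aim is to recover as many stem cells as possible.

A column retains sufficiently labelled cells regardless of their developmental potential. Although CD66c is associated with granulocyte commitment in postnatal marrow, it is broadly distributed among CD34+ cells in mid-gestation liver. The same is true of CD33. Mixtures containing either can therefore trap wanted cells while delivering a flow-through that looks reassuringly pure.

Omit these antibodies until their cost has been measured, and read the ingredient list of any commercial kit. Reserve some unseparated suspension for an analytical cytometer. After Fc blocking, stain with the mixture's clones on individual fluorochromes, together with CD34, CD38, CD45RA, CD90 and CD49f. Define positivity with fluorescence-minus-one controls made from the liver itself.

For each antibody, estimate the loss as labelled stem-phenotype cells divided by all stem-phenotype cells, taking that phenotype as CD34+CD38−CD45RA−CD90+CD49f+. Admit the antibody only when this ratio is negligible across donors. Since bead capture and fluorescence have different thresholds, also examine both fractions from a small column run.

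The expression pattern has been described only qualitatively, and it does not establish that CD66c-bearing cells engraft.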